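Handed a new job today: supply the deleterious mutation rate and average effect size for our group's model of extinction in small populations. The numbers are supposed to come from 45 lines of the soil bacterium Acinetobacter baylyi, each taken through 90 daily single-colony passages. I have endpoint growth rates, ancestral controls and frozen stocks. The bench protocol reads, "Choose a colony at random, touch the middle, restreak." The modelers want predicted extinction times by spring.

Both parameters would come from the mean decline and the variance among lines, so I need to know what else shaped those. "Touch the middle" worries me. That means ninety rounds of drawing founders from the most starved region, which can favor durable cells that grow slowly. I would be counting that selection as ordinary mutational decay, and the model could predict extinction too early.

I cannot borrow a correction factor, because the evidence is from E. coli and may not carry over in size. I will test the stocks against the ancestor for heat and ethanol survival, and flag any interim estimates as center-picked.

For usable inputs I need fresh lines. Each day I will lift the full colony nearest a premarked point, border and all, vortex it thoroughly in 1 mL of sterile buffered saline, and plate a dilution right away. Viable counts per colony, N, will give me about log₂N generations per passage.

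Then I will simulate those passages, with and without growth effects, and give the modelers the range of parameters compatible with the new data.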